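An activating mutation in vinculin is meant to open this folded protein so that it can bind its partner, talin. The familiar mutant nevertheless forms no droplets with talin. Two contacts fasten vinculin, and loosening one leaves the other holding. Droplets appear when both are released.

Deleting a fungal sensor is meant to show whether the fungicide fludioxonil signals through it. With a large excess of drug, the mutant can still respond, by means unknown, whereas lower doses reveal its dependence. In both experiments, something left intact preserves the outcome and makes the disabled part look trivial.

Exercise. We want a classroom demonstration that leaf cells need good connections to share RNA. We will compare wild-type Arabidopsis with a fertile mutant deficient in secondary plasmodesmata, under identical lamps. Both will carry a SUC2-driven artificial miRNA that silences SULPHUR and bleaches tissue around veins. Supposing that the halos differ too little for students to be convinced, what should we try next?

Solution. Ask whether the display can be produced without the missing part. If it can, growing more plants will only measure a small contrast more precisely.

SUC2 is active in companion cells, which feed RNA into the phloem mainly through primary plasmodesmata. Delivery to young leaves probably sustains the halos, as the second contact sustains closure and the fungal bypass sustains signalling. Students would conclude that secondary channels hardly matter.

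Follow the fungal remedy and choose conditions in which the route of interest is required. Express the RNA from ATML1 in the epidermis, which has little chlorophyll and joins the mesophyll through secondary plasmodesmata. Cross one clearly bleached, fertile, single-locus line to the mutant, and look for partial regreening of the blade. Check that SULPHUR remains silenced in the epidermis. Lower miRNA abundance need not disqualify the mutant: compare mesophyll/epidermis ratios, and take a value below the parent's as evidence of reduced movement.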